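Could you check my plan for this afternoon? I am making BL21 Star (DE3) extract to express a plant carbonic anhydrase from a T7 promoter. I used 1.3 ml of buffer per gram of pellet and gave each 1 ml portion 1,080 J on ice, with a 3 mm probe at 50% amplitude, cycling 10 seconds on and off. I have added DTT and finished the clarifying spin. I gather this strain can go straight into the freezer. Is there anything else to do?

Yes, give it a run-off incubation first. Direct freezing suits this strain near 540 J/ml, but you delivered twice that. At your dose the extract loses activity, and warming it helps even with a T7 promoter. Keep the supernatant at 37°C for an hour, spin again at 12,000 × g for 10 minutes at 4°C, and flash-freeze the new supernatant. How much returns is uncertain, so freeze one untreated aliquot and compare soluble enzyme yields. Next time, stop near 540 J/ml and skip the incubation.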